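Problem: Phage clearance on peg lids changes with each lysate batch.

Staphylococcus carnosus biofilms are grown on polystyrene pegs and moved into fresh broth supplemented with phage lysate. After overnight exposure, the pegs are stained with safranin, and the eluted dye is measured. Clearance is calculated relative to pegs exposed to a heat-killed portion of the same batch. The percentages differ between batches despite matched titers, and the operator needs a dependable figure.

Lysate that has lost its infectivity to heat can still make biofilm increase. When it does, reference pegs carry extra biomass, clearance is exaggerated, and growth promoted by live phage can go unnoticed. This holds whichever dye or surface is used, and it could make equally effective batches look different.

To correct it, rerun the batches on one lid with a row of pegs whose wells receive plain broth in place of the lysate, volume for volume. Subtract the signal of sterile pegs. Calculate clearance as 100 × (1 − live/broth), where a negative value means a gain in biomass. Treat each killed portion as another test sample, and report its change as 100 × (killed/broth − 1). Repeat with independent cultures.

Not every laboratory sees this effect, so confirm the diagnosis from killed/broth. If that ratio varies by batch while the corrected clearances agree, the old reference caused the discrepancy. If it stays near one, the reference was sound, and you should examine rinsing, inoculum density, and lysate storage.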